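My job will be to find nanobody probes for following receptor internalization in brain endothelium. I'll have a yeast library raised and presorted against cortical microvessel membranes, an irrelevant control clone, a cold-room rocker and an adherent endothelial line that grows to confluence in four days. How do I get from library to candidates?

I'd be defining "on the cell" as "recovered with the cells", and anything that travels with a structure gets mistaken for part of it. Loose pigment does this in purified photosynthetic complexes, where spectra register it as built in.

For me, that's extracellular matrix, carried with the microvessel membranes and deposited again in culture. Its binders could outnumber the receptor binders and still look excellent against my control. I'd end up making probes that sit under the cells. A collagen cleanup at the end would probably remove only a minority.

So I'll let this line lay down matrix for about a week, decellularize without enzymes, and confirm the matrix stayed. Every round, first included, gets two cold hours on that before unbound yeast go onto live cells. I'll count recovery from both, regrow only the cell-bound yeast, and pick once cell recovery is far above both matrix and control.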